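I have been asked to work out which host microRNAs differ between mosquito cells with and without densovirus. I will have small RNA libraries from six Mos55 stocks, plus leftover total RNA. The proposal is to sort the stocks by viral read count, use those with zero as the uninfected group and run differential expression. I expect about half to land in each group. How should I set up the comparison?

I should test all six stocks by RT-PCR before assigning any groups. A Mos55 stock can be positive for densovirus and still have no detectable densoviral small RNAs, even though another has plenty. Sorting on reads could thus have me comparing infected cells with infected cells and calling the difference an effect of infection. Good microRNA coverage would give me no warning.

The leftover RNA will do. I will set up untreated, DNase I-treated and RNase A-treated portions so that I can tell transcripts from stray viral DNA. From random-primed cDNA I will amplify two viral targets and a host gene, alongside a known positive and controls without template or reverse transcriptase.

My sample sheet needs one field for infection and another for viral small RNAs. Confirmed positives go in the infected group even at zero reads. Only negatives with working controls go in the reference group, and undetermined stocks stay out. I must also remember that the stocks may differ in culture history.

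I will hold the expression analysis until I have directly tested negative stocks, sourcing more cells if all six are positive.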